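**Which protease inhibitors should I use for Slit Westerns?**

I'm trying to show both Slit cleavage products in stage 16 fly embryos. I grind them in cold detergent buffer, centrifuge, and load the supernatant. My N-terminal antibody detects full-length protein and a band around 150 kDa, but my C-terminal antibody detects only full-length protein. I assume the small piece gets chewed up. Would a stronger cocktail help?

**Best answer**

Find out whether that piece ever entered your extract. The 150 kDa band already indicates cleavage, but its partner could be in the material you discard, where inhibitors won't help.

Look near both 80 and 40 kDa first. The larger band can show up without collagenase, whereas the smaller may need digestion. Nobody knows why labs differ, and matrix binding remains an interpretation, so test it yourself if both regions are blank:

1. Heat your detergent pellet in SDS and blot it.
2. Dissociate about 75 embryos in 500 µL of M3 medium with roughly six loose Dounce strokes, without twisting.
3. Spin at 4,000 × g for five minutes, saving the medium.
4. Wash the cells, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase. Leave for 20 minutes at room temperature beside a matched tube lacking enzyme.
5. Spin again for seven minutes, then blot supernatants, lysed pellets and medium.

A band unique to the digest fits matrix retention. Make sure collagenase doesn't produce it from soluble full-length Slit.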